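A movement researcher might reasonably suppose that volunteers told to stop aiming do so. Reaches made under that instruction are used to measure unconscious adjustment to a rotated cursor. Some deliberate aiming probably persists, however, so unconscious learning can seem improved on a second exposure when it is unchanged or weaker.

Whenever a contribution is declared absent but only diminished, its remainder gets assigned to something else.

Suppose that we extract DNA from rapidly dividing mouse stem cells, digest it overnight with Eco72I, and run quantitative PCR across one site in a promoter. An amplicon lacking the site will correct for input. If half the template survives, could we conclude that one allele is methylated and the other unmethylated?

Newly replicated sites carry methylation only on the parental strand until it is copied. The proposed reading treats that lone mark as the researcher treats the instruction, as a complete stop. Any cutting that persists would be assigned to an unmethylated allele, which might not exist. The cases share this accounting error, though no mechanism.

On short duplexes, Eco72I at 1.8 units per pmol for 16 hours at 37°C cuts roughly half of hemimethylated DNA, with either strand marked. Half survival could therefore mean uniform hemimethylation, equal amounts of unmethylated and fully methylated DNA, or a blend. Genomic DNA needs its own calibration, so digest all four methylation states, with the promoter's flanks, under matching conditions. Before claiming an allelic difference, use hairpin bisulfite sequencing to read both strands together, across a variant that distinguishes the alleles.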